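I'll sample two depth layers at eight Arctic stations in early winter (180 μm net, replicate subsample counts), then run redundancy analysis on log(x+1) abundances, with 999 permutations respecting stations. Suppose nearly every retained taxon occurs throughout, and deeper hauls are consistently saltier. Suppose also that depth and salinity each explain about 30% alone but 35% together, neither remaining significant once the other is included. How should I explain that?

Start by partitioning the variation. Adding salinity to depth raises the explained share from 30% to 35%, so salinity uniquely contributes about 5%. The same holds for depth. That leaves 30 + 30 − 35 = 25% shared between them and about 65% unexplained.

Could the linear model be distorting this? That would be a concern if taxa appeared, peaked and disappeared along a long gradient. Here nearly every taxon occurs throughout, so turnover is low, and log-transformed abundances are reasonably suited to redundancy analysis.

The overlap follows from deeper hauls being consistently saltier. Each variable carries much the same information, and a test of one after accounting for the other examines only its unique 5%. With sixteen hauls, such a small increment can easily be nonsignificant even when the joint relationship is substantial. Separating them would take samples in which salinity differs at the same depth, or depth differs at similar salinity.

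I would report the joint model with its permutation test, the shared and unique fractions (using adjusted R²), and the depth–salinity correlation. The explanation is collinearity: community composition changes along a combined vertical gradient from shallower, fresher water to deeper, saltier water. Together the variables account for about 35% of the variation, but these samples cannot assign that pattern to either one independently.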